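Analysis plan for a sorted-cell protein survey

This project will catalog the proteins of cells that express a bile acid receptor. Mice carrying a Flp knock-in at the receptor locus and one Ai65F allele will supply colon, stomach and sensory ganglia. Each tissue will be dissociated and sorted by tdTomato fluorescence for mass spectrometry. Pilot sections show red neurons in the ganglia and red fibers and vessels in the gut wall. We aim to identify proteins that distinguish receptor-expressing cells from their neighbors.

An immediate comparison of red and dark fractions could assign vascular proteins to receptor-expressing cells in error. Ai65F has its own promoter and can produce tdTomato in gut, bladder and tracheal vessels without Flp. Those cells would sort as positive in every replicate. Meanwhile, the dark fraction could contain most of a tissue's expressing cells. We will therefore complete six steps before collecting samples.

First, we will image colon, stomach and ganglia from reporter-only mice with one Ai65F copy, using identical staining and exposure. No organ will stand in for another. This step has priority because the evidence for vascular background is qualitative and its mechanism is unknown.

Second, we will compare genotypes within each cell type, identifying vessels with lectin. Red vessels will count as probable background unless matched controls are clean, in which case we will investigate them as driver-dependent.

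Third, populations labeled in both genotypes will be excluded from the sort using cell-type markers. We will attribute receptor expression to them only with independent support, such as in situ hybridization.

Fourth, red cells lacking adult transcript will be considered for developmental expression only if their label requires Flp.

Fifth, we will measure receptor transcript in individual red and dark cells from each tissue, sampled in their natural proportions. The count of cells with both label and transcript, divided by all labeled cells, gives predictive value. The same count divided by all transcript-positive cells gives sensitivity. Neither value will be carried between tissues. Where sensitivity is low or unknown, the dark fraction will not be called receptor-negative.

Sixth, sparse labeling will prompt agonist testing in intact tissue, to avoid culture artifacts, and a cross to a second reporter. Equally sparse labeling would implicate the driver. We may then try homozygous driver mice, although their benefit is untested.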